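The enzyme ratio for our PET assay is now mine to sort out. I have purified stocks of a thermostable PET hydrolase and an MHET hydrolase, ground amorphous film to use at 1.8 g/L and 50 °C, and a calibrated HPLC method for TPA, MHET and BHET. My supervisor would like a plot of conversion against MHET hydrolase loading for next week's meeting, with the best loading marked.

The usual move is to titrate the helper, stop at 24 hours and look for a peak, but that assumes small doses always help and the curve keeps its shape. In fact, free helper can slow the attack on PET from the first addition, while its protection against MHET inhibition counts only later. The 24-hour curve may simply slope downward as purity improves, with a hump emerging near 48 hours.

So my plot needs four curves, for 12, 24, 36 and 48 hours. With PET hydrolase unchanged, I will use 0, 0.17, 0.33, 0.5 and 1 molar equivalent of helper. I will turn the combined moles of TPA, MHET and BHET into PET mass at 192.2 g/mol, divide by the starting mass, and scale each curve to its own zero-dose point. Points beneath one show a net penalty. If the gaps are still closing, I will keep sampling.

Any loading I mark will carry its harvest time. The literature is divided on this behavior, so I will rerun the titration before trusting it.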